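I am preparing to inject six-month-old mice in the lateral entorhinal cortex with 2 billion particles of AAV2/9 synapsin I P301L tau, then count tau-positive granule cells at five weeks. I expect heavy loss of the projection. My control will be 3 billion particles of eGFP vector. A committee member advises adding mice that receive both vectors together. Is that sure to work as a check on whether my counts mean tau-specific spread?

Yes. With this vector in this pathway, it is an established way to expose nonspecific labeling. Without it, you can expect a few tau-positive granule cells, no granule cell label in your eGFP controls, and a false impression that tau is special. Once tau destroys the projection, co-injected eGFP appears in scattered granule cells as well.

Give the added mice 2 billion particles of each vector, and keep your existing control. At five weeks, score both proteins in granule cells, together with entorhinal survival and terminal loss. Should you see only tau, remember that eGFP may be shorter-lived or harder to detect.

The extra group will not tell you the mechanism. Vector released by dying terminals is likelier than uptake of leaked protein, but either fits. To pursue that, test labeled cells for transgene RNA by in situ hybridization. Transcripts point to vector transfer, while their absence favors uptake if weakly transduced neurons test positive.

Add the group, and if eGFP appears downstream, report tau-containing granule cells without counting them as tau-specific spread.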